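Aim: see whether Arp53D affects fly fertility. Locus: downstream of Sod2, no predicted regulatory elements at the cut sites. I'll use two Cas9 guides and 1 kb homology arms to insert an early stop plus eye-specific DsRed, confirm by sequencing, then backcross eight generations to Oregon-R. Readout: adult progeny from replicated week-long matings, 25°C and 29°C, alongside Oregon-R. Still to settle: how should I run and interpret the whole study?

Disturbance of Sod2 could mimic a fertility effect, but the cuts lie downstream, outside predicted regulatory elements. Substantial disruption is unlikely, and sequencing across both arms plus Sod2 qPCR would check it.

Backcrossing removes unlinked DNA much faster than linked DNA. Eight generations leave under 1% of the former, but roughly 10 cM on each side of DsRed. Carriers should be female, since males do not recombine, and attribution needs a rescue or a test over a deficiency.

Food could run out. A female lays roughly 200–400 eggs weekly, while a vial supports a few hundred larvae, so several females in one unchanged vial could conceal a twofold difference. Single females transferred every two days avoid that ceiling. Transfers also separate parents from offspring, which emerge after roughly eight days at 29°C and ten at 25°C.

The design is therefore workable. Cross mutant males to Oregon-R females, and run the reciprocal and both within-genotype crosses. Count until emergence ends, comparing genotypes within each temperature because heat also reduces control fertility. A difference in either direction that rescue reverses implicates Arp53D in reproductive output. Egg counts, hatch rates and survival to adulthood then distinguish fertility from offspring viability.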